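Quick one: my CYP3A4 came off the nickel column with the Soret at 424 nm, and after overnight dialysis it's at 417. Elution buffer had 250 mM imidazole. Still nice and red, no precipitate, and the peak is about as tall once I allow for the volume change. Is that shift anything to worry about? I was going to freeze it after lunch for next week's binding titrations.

That shift is nothing to worry about. Imidazole binds the heme iron and puts the Soret at about 424 nm, and dialysis has returned it to the normal water-bound form at 417 nm. Go ahead and freeze it.

1. Keep it in buffer with 20% glycerol, snap-freeze single-use aliquots and store at -80 °C.
2. Save today's spectrum to compare with a thawed, briefly spun aliquot next week.
3. Work out the imidazole carryover, since a single 1:100 dialysis leaves about 2.5 mM. Your 417 nm peak suggests little is bound, but leftovers can weaken apparent binding. If you used only one bath, desalt an aliquot before titrating.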